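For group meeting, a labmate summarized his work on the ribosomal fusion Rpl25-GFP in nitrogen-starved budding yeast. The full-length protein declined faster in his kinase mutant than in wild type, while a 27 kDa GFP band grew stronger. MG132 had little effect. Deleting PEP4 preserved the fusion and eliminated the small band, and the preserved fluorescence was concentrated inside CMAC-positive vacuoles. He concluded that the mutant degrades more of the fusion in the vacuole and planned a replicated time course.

His conclusion is sound, and the time course should go ahead. A reviewer has reason to hesitate when a protein returns after PEP4 deletion with no sign of having entered the vacuole. In that situation, the deletion might have changed nutrient signaling and removed a degradation trigger, particularly if the recovered protein remains cytoplasmic or has lost phosphorylation.

Here the preserved fluorescence lies inside the vacuole. The fusion was still delivered, and it survived because the proteases there were inactive. Release of GFP in cells containing Pep4 confirms that the same route operates when the vacuole is working normally. The involvement of starvation and a kinase does not weaken those direct observations.

He can use the standard processing assay. He should sample independent wild-type and mutant cultures at matched times after nitrogen withdrawal, keep both bands within the detector's linear range, and plot free GFP as a fraction of free plus full-length signal. With the pep4Δ lanes and images alongside, he can describe the result as vacuolar degradation.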